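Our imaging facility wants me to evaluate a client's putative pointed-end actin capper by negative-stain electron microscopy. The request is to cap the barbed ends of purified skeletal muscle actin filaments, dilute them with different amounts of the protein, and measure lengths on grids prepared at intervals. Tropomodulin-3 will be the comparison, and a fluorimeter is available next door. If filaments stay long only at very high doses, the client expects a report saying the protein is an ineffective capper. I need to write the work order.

Measuring lengths after dilution is still a depolymerization assay, however good the images are. On purified skeletal muscle actin, human SH3BGRL and SH3BGRL-3 look about sixtyfold weaker than tropomodulin-3 against subunit loss, yet outperform it against growth. Their effective doses drop roughly 100- to 250-fold when ends are growing, while tropomodulin-3's stays put. I don't yet know which kind of protein the client has, so grids of shrinking filaments could produce the wrong verdict.

I'll add a growth check on the fluorimeter.

First, I'll estimate the dose giving half-maximal protection on the grids. I'll incubate seeds, made of 0.8 µM filamentous actin and 8 nM capping protein, with enough candidate to give zero, one hundredth, one tenth and all of that dose. Another sample gets 0.2 µM tropomodulin-3. I'll start growth with 2 µM monomers, 8% pyrene-labeled, in polymerization buffer and measure the earliest slope.

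Next comes interpretation. Growth halved only near the full dose means one midpoint suffices. No inhibition, even by tropomodulin-3, means checking the barbed-end caps. If the candidate alone does nothing, or accelerates assembly, I'll look at those mixtures by microscopy for extra filaments that could mask inhibition. Without extras, I can call it weak against growth. If slowing appears only at micromolar levels, I'll request sedimentation velocity to check for monomer binding.

Strong inhibition at the small doses triggers full titrations of candidate and reference. Elongation will start in the low nanomolar range. For matching depolymerization curves, I'll assemble 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with each test protein, dilute to 0.5 µM actin and fit exponential decays. I'll normalize everything to controls without test protein and list both midpoints by assay, without calling either an affinity.

The work order will include fluorimeter time before any verdict goes out.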